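A researcher preparing tissue for RNA sequencing tends to assume that digestion on ice holds gene expression still. Cold does slow transcription, but the cells nevertheless turn on heat shock genes and a set peculiar to cold. These are easily mistaken for the tissue's own programme.

Ribosome-stalling drugs invite similar trust when used to hold protein contacts in place for an antibody assay. Harsh or lengthy treatment can instead diminish the contacts, probably by prompting cells to stop initiating translation. Both procedures give living cells something to respond to, and time to respond.

Worked case.

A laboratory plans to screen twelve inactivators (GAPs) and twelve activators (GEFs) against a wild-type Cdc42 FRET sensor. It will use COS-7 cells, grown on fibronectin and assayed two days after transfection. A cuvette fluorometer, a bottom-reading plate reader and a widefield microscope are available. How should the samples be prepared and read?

Using the cuvette means lifting the cells, which, like digestion or drug treatment, could rewrite the state of interest. A sensor for the related GTPase TC10 falls from nearly fully active to baseline when HEK293T cells are trypsinized. If Cdc42 does likewise, real GAPs would be missed in suspension, and chilling cannot be assumed to help. Unlike the earlier artifacts, however, this one could be useful, since activators need room to raise the signal.

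Begin by comparing attached and trypsinized cells, each with active and inactive mutant sensors. From the blank-subtracted acceptor-to-donor ratio R, calculate (R − R_inactive)/(R_active − R_inactive) for the wild-type sensor. A value near one suits GAPs, and a value near zero suits GEFs. If Cdc42 follows TC10, read the GAP series as attached monolayers in the plate reader, and deliberately trypsinize the GEF series for the cuvette.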